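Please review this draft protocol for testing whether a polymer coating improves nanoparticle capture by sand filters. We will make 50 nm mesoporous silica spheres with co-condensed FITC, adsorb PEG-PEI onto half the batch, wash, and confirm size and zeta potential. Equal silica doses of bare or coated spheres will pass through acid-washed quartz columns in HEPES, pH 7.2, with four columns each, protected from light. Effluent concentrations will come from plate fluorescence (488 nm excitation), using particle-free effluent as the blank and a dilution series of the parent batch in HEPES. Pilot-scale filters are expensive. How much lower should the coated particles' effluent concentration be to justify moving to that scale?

Before choosing a threshold, I need to know whether lower fluorescence means fewer particles. Co-condensation anchors the dye covalently, which limits simple leaching, and light protection deals with bleaching. Particle-free effluent corrects for background from the sand, while four columns per arm should show the variation due to packing.

The calibration is less secure. Both arms are read against the parent batch, which assumes that coating leaves the brightness per milligram of silica unchanged. Fluorescein's emission depends strongly on its protonation state and surroundings. PEI puts a dense layer of amines on a negatively charged surface and can enter the pores where the dye sits. HEPES holds the bulk solution at pH 7.2, but it does not fix the local pH at a charged surface. The coating and washing steps may also remove some dye-bearing silica. Size and zeta potential would tell me nothing about the resulting brightness.

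I can't confidently predict the direction, since a cationic layer could favour the bright dianion while amines could quench it. If coated particles were half as bright, identical breakthrough would look like a 50% reduction in effluent concentration. If they were brighter, a real benefit could disappear. All four columns would reproduce the error, and the blank contains no particles with which to reveal it. Better capture of cationic particles on negative quartz is plausible, which would make an artefact especially easy to believe.

No reduction measured with this calibration would persuade me to pay for a pilot, because the optical error could be as large as the effect. I would first give bare and coated particles their own dilution series, made from each actual influent in the corresponding particle-free effluent, and compare the fractions of the applied dose that pass through. Scale-up is justified if that corrected difference clearly exceeds column scatter and meets the removal target for the application.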